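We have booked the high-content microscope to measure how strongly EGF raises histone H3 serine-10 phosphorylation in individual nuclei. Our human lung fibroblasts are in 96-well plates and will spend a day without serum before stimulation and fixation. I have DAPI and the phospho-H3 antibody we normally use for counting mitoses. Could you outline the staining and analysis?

Add an antibody against H3K9me2S10ph and make it your main stain. In starved fibroblasts, the detectable EGF response occurs on tails that are also dimethylated at lysine 9. Many H3S10ph antibodies cannot bind those tails, so yours could light up mitoses and still miss the entire interphase response.

1. Spot 0.5 and 1 µg of unmodified, K9me2, S10ph and K9me2S10ph peptides on nitrocellulose, and test both antibodies. The new one must recognize only the doubly modified peptide.
2. Treat wells with vehicle or 750 pM EGF for 30 minutes.
3. Fix, permeabilize and block with BSA. Stain sister wells with each antibody, and image below saturation.
4. Confirm matching DNA content profiles and exclude mitotic nuclei, which are rich in the dual mark.
5. Average the background-corrected nuclear intensity per well and divide by the vehicle mean. Report each antibody separately, with independent cultures as replicates.

Not every lab sees this pattern, so compare both stains on a pilot plate. Include a two-hour pretreatment with the MSK inhibitor SB747651A at 5 µM, which should prevent the rise.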